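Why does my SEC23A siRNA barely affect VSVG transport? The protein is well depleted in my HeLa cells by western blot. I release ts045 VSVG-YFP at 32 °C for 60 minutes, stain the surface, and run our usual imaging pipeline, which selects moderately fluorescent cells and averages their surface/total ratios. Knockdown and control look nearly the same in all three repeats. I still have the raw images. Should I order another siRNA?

Reanalyze the images first, because your pipeline discards the cells most likely to show the phenotype. At moderate loads, SEC23B probably does most of the job alone. Expect only around 10% inhibition there, compared with perhaps 30% in high expressers. These sizes are not well established, but plotting your ratios against total YFP will reveal whether the conditions pull apart.

Remove the upper expression limit and include all healthy, YFP-positive cells with unsaturated signals, even if their surface stain is blank. Simply averaging this larger set would still dilute the effect, so sort it into low, medium and high expressers. Decide the thresholds first, for example with high matching the brightest 20% of controls, and apply them to both conditions within each repeat.

Using background-corrected ratios, work out R = knockdown median / control median for every group and repeat. Report 100 × (1 − R) for each group, and make your main test log R against zero in the high group. If that group has fewer than 50 to 100 cells per condition and repeat, image more fields.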